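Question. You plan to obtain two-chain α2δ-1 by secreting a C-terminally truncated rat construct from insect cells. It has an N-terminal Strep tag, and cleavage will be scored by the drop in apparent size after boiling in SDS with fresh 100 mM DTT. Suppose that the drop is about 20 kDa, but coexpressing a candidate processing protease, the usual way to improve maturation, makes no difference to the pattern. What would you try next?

Model answer. Poor reduction is the first thing most people would blame, but boiling in detergent with that much fresh DTT makes it unlikely. More serious is that the treatment is being judged by a readout never shown to distinguish starting material from product. Gel migration reflects conformation and bound detergent as well as length. If both forms move alike, success and failure look the same.

The unchanged pattern invites the conclusion that the insect cells already cleave everything. Yet truncated human α2δ-1 secreted from HEK293 cells shows an unexplained drop of the same size while remaining mostly one chain. A rat construct in another host may behave differently, but the resemblance is grounds to suspect that cleavage is being overestimated. A useful protease might be discarded, or precursor accepted as product.

Before trying more enzymes, I would replace the score, because neither a downward shift nor its magnitude proves processing. I would blot protein made with and without the protease, reduced and unreduced, using an antibody that recognises rat δ and a gel that retains small products. The Strep tag cannot help, since it stays on the large chain in either case. Cleavage should move δ signal out of the reduced main band.

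I would then measure each preparation's intact mass before and after reduction. A cleaved one should lose the calculated mass of its δ segment plus glycans, and an uncleaved one essentially nothing. Any disagreement with the blot calls for repeating the mass comparison under denaturing conditions.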